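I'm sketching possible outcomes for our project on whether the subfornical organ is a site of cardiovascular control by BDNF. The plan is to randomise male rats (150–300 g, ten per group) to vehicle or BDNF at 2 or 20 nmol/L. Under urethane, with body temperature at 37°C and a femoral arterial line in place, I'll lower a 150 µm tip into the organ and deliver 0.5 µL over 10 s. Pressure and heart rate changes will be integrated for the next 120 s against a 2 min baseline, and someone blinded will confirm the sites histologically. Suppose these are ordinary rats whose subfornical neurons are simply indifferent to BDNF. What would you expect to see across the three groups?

If subfornical neurons ignore BDNF, any response must come from the injection itself or from BDNF acting somewhere else.

The injection deserves attention because 0.5 µL is a sphere about 1 mm across, which is large relative to the organ. Delivering it over 10 s through a 150 µm tip could distort the tissue and briefly shift pressure or heart rate. However, the vehicle group receives the same tip, volume and rate, and nanomolar protein adds essentially nothing to osmolality or viscosity. Provided the vehicle matches the BDNF diluent, this disturbance can add scatter or a shared offset, but cannot create a dose effect.

Spread is the more relevant concern, since vehicle does not control for it. The organ projects into the third ventricle, so some injectate could enter the cerebrospinal fluid and travel towards responsive regions such as the paraventricular nucleus, even with a correctly placed tip. Yet the doses are only 1 and 10 fmol, or roughly 0.03 and 0.3 ng of dimer. Escaped material would be diluted by tens of microlitres of fluid or more, and would then have to penetrate tissue. A protein of this size diffuses only roughly 0.1 to 0.2 mm in two minutes, and binding to TrkB slows it further. An effective concentration at a distant cardiovascular nucleus within 120 s is therefore unlikely. Any histologically identified misses would offer a useful check.

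The expected result is three essentially indistinguishable groups. Integrated pressure and heart rate changes should lie near zero, or share a small, brief injection artefact, with ordinary fluctuation under urethane and no ordering from vehicle to 2 to 20 nmol/L. A consistent, dose-related departure from vehicle at confirmed sites would count against the supposition that these neurons are indifferent to BDNF.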